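A skull opening lets researchers revisit labelled brain cells in a young pig. But the skull remodels as the animal grows, and months later the outer sites can lie under bone, as though their label had failed.

Blood-separating strips supply dried plasma for analysis. For unknown reasons, protein recovery is highest beside the red cells, so cutting there inflates the reading. In both cases, a change in the part examined passes for a change in the whole.

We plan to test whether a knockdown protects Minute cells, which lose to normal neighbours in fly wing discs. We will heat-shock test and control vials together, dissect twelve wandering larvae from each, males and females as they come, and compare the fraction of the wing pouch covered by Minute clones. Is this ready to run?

Not while the make-up of each sample is free to vary, because an average follows whichever members are favoured. The dozen larvae are our cut of the strip, and sex is position along it. Minute cells cover substantially less pouch in males, for reasons unknown, so a female-rich test sample can mimic protection.

Sex the larvae before dissection and compare coverage within one sex, with matching controls in every heat-shock batch. Separately score the fraction of Minute cells dying within two cell diameters of normal cells. That measure shows no detectable sex difference, so lower coverage alone should not be called stronger competition.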